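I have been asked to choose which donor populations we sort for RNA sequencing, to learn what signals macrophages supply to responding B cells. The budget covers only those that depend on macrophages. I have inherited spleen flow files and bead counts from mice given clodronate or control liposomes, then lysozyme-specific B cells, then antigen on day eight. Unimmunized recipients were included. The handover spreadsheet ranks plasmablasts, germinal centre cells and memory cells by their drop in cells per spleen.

Before spending anything, I need to know what those drops mean. Clodronate can cut the entire splenic B cell population well beyond day eight. If that population halved, a subset that just went along with it would also halve, and I could end up sequencing cells whose priming was fine.

So I'll plot total B cells first and give any loss its own panel. If there is one, I'll rebuild the ranking from 100 × subset events ÷ all B cell events in the same spleen, comparing log values with experiment as a block.

The evidence for this is slim and varies between labs, so I should test it on our unimmunized mice. Equal donor frequencies would back my denominator. Equal donor counts despite fewer host cells would send me back to counts. If both differ, I'll scale responding counts by each treatment's mean unimmunized donor count.

I'll book the sorter for populations that remain low after this adjustment and also lose share among donor cells. If none does, these data give us no selective target.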